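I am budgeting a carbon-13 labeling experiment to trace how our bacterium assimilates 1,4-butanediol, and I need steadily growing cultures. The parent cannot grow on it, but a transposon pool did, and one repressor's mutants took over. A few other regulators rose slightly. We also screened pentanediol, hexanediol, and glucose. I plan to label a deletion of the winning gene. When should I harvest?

Takeovers like this arise because almost nothing else divides, so even a mutant too sluggish for labeling can win. A second repressor may still restrict the pathway.

Among your slightly enriched regulators, find one that scores strongly on the other diols, not on glucose, and adjoins catabolic genes with negative scores. Delete it and the winner separately and together, all at once, since an ineffective single can still matter in combination. Such pairing has little precedent, so compare all three with the parent on butanediol. Set a mid-exponential harvest from the best strain's curve.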